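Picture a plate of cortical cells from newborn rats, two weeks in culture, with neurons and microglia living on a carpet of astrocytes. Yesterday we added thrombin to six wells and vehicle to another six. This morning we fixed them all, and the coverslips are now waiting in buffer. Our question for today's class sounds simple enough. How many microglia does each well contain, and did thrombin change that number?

Most people would reach for isolectin IB4 and count whatever glows. Here, though, the glowing cells may be just the round, activated ones. Their ramified neighbors can fade into the astrocyte carpet, and dropping the threshold picks up the carpet too. Your vehicle wells probably suffer the biggest undercount, so a change of shape can pass for cell division. Instead, stain for Iba1 or CD11b, which show both forms, and count each labeled cell body containing a nucleus. That is your total. Let IB4 tell you only how many of those cells are round and bright.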